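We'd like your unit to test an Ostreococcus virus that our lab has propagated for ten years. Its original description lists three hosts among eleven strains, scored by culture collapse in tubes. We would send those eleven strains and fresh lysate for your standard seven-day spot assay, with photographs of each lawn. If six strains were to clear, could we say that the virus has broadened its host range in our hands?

We can do the work, but your comparison changes the measuring method along with the date. Whenever those change together, a difference between methods can pass for a change in the thing measured. Your old score comes from liquid and your new one would come from plates. For Ostreococcus, that switch alone tends to add hosts, so you could announce evolution where none had occurred.

The same lysate can clear a strain in soft agarose while producing no visible lysis in liquid, and less often the reverse. We don't know what causes this. Six cleared lawns would therefore show only that the present stock clears six strains on plates.

We suggest testing all eleven in both formats at once, from the same starters. We would place duplicate 3 µl spots on cells in 0.15% agarose, and follow liquid cultures for fifteen days at about 10^6 cells and 10^7 particles per ml. Please include an archived stock of the virus if a viable one exists, because the algae and procedures may also have changed since publication. A real broadening should appear as a difference between old and new stocks within one format, so we would report the plate and liquid comparisons separately.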